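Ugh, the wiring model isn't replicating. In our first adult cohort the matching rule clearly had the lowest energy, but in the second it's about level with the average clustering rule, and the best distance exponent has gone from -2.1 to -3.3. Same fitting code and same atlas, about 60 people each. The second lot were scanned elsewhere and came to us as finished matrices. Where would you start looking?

I'd start with how the second site built its matrices, especially density and edge lengths. A steeper exponent suggests fewer long connections, and when distance dominates, topological rules become harder to separate. Plot edge counts and Euclidean edge lengths for both cohorts using the same distance matrix, then work through these.

1. If density differs, threshold both cohorts to the same edge count, say 10% density, and refit with the same seed network.
2. If the second still has shorter edges, suspect tractography or weighting. Ask about deterministic versus probabilistic tracking, length limits, SIFT, consensus thresholding and normalisation. Dividing weights by length favours short edges at thresholding, so request raw counts.
3. If the mean matrices look structurally different, check node order and subcortical coverage. This is less likely, since scrambled labels usually weaken the distance penalty.
4. If the inputs agree, check fitting noise. Rerun each person's best parameters 50 times per rule and overlay the cohorts' energy landscapes, as both exponents might lie in one shallow valley. Compare the four KS components too. Energy is especially sensitive to short edges through clustering, so small differences in local wiring might close the gap between rules even when the length histograms match.

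The most decisive test is to run ten of your own scans through their pipeline and see whether the exponent moves towards -3.3. If you can't harmonise the processing, compare rules within each cohort and report that matching's advantage didn't replicate, with site and pipeline as possible explanations.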